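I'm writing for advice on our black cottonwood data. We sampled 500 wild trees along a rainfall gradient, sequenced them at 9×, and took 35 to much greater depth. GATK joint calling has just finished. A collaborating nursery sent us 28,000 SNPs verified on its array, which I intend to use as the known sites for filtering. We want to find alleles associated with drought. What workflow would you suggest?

Begin by finding out which nursery markers your own reads measure well. Variant quality score recalibration (VQSR) treats their annotations as examples of good calls, however poor they are. A sensitive tranche must then keep almost every marker, so even a few percent of bad ones can let in a large number of doubtful SNPs.

1. Subset your raw VCF to the array positions and examine the annotations.
2. Reject records with QD < 2, FS > 60, MQ < 40 or SOR > 3, and count those left.
3. Declare that reduced file as training and truth, with a prior of 13. Keep the rejected markers out of both roles.
4. Recalibrate all raw SNPs using DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff, then take the 99.9% tranche.

The benefit is not well established across species, so also try ordinary hard filters and VQSR with the original list. Set aside SNPs that all three accept, and compare the leftovers with hard-filtered calls from your 35 deep trees. Tighten the tranche if yours show fuzzier population structure or quicker linkage disequilibrium decay.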